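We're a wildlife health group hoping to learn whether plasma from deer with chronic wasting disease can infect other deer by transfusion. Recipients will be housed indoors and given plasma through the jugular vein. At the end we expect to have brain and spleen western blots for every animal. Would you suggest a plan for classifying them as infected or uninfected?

Plan to examine the spinal cord and the living animal as well. When mice or macaques receive vCJD blood intravenously, over half of those with neurological illness have negative brain and spleen blots, yet at least some carry prions. Whether deer with your strain behave likewise isn't established, so build in the check.

Keep deer of the same age given uninfected deer plasma, and record gait and limb weakness in all animals. At necropsy, including for healthy survivors, save fixed and frozen brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots.

Run PrP immunohistochemistry whatever the blots say, verifying it on positive and aged negative deer cord. Have brain and cord lesions scored blind too, because staining recovers only some missed cases in the vCJD models.

Regard unexplained signs or lesions without abnormal PrP as suspected disease, even with negative RT-QuIC. Exclude other causes and bioassay some, scoring those recipients equally thoroughly. Present rates with and without spinal-only, symptom-free and suspected cases, and call a deer negative only after the whole examination.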